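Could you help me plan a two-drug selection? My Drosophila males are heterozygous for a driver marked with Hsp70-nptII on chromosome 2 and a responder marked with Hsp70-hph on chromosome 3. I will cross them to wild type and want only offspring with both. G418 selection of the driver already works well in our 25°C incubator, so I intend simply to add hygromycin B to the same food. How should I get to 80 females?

Add heat shocks to your plan. Uninduced Hsp70 expression evidently makes enough nptII, but it may make too little hph, so hygromycin could kill the double carriers you want. Weakening the drug would risk admitting flies without the responder.

1. Set up three pairs per vial at 25°C.
2. After 24 hours, immerse the vials three-quarters deep at 37°C for 30 minutes. Repeat on days 3, 5 and 7, then remove the parents.
3. Pilot a hygromycin series with your usual G418, plus vehicle alone, both heated and unheated. Use four vials per condition, and include driver-only flies to detect hygromycin escapers.
4. Count through day 21 and divide each drug yield by the vehicle yield under matching heat treatment.
5. Take the lowest dose that eliminates driver-only flies and leaves your cross near 25%. Confirm both transgenes by PCR.

Expected females per vial equal heated vehicle yield × 1/8 × the fraction of double carriers surviving. Divide 80 by that and add spares. Keep the unheated comparison, because the hygromycin evidence comes from one site and yours may differ.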